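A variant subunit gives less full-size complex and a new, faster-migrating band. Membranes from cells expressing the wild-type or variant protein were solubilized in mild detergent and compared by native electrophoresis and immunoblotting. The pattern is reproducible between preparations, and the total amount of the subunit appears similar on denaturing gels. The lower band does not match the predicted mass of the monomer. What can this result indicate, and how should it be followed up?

The variant most likely weakens a subunit interface, leaving a subcomplex that either accumulates in cells or forms during extraction and electrophoresis. Similar total levels argue against poor expression. The band could still be monomer, because bound detergent, lipid and dye make soluble mass markers unreliable. Loss of a partner or proteolysis is also possible. If the variant alters an epitope, as an insertion can, even a polyclonal may underdetect the full-size complex while showing smaller forms clearly.

I would follow up in this order:

1. Titrate the detergent on both samples, for example 0.5 to 2% digitonin and 0.25 to 1% DDM at fixed protein concentration. A lower band that grows with harsher extraction indicates a fragile complex. Check the pellets for equal solubilization, and probe a duplicate native blot for another epitope or a tag, if present.

2. Run wild type dissociated with increasing SDS alongside, which gives you the protein's own monomer and intermediates as size standards.

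3. Identify the band's contents by second-dimension SDS-PAGE, partner antibodies or mass spectrometry. The second dimension also reveals clipping and epitopes hidden from both antibodies on the native blot.

4. Crosslink intact cells or membranes before solubilizing. Recovering wild-type levels of complex suggests that it assembles and then dissociates, while a persistent lower band favours an assembly defect, which pulse-chase labelling can test.

5. Measure function and localization in intact cells to see whether the change matters biologically.

Until then, describe it as less intact complex detected with this antibody under these conditions.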